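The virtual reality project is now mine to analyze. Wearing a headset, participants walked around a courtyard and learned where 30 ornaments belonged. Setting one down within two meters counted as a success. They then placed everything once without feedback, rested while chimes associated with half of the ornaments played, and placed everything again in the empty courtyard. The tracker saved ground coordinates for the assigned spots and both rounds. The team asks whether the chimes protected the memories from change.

Two meters leaves plenty of room to learn the wrong patch of ground. A chime carries no coordinates, so whatever it protects is presumably the participant's own patch. If someone puts the sundial one meter north of its spot and later one meter east, their error is unchanged, although the placement moved about 1.4 meters. Controlling for initial error would leave that invisible.

My main outcome should be that movement, sqrt(Δx² + Δy²), with the differences taken between rounds. Final distance from the assigned spot will accompany it as accuracy.

I'll discard first-round misses more than two standard deviations above the person's average, since they are probably guesses, and match chimed and unchimed ornaments on first-round error.

I shouldn't assume that offsets persist in a headset as they do on a monitor. With all ornaments pooled, mean movement must be below mean final error for most participants, or I'll keep error as primary. Only then will I calculate each person's unchimed minus chimed movement and test whether the group differs from zero. A positive difference would indicate protection.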